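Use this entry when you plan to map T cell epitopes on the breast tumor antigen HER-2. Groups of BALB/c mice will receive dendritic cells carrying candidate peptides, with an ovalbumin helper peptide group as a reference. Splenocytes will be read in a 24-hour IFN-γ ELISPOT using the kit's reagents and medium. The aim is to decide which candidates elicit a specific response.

1. Freeze surplus splenocytes from each mouse, so that the same preparation can be retested.
2. Seed 400,000 cells per well with 20 µg/mL matching peptide. Include irrelevant-peptide, no-peptide and positive controls to show specificity, background and responsiveness.
3. Record background for individual animals, since averages can hide affected mice. If all are low, stay with kit medium. Do not trust subtraction of high counts, which can erase real responders.
4. **If any are high, run affected and clean mice for 24 hours in both kit medium and base RPMI, with and without peptide.** Kit medium can raise background in one group alone, so clean neighbors do not demonstrate activation in vivo. Base RPMI contains 2 mM glutamine, 0.1 mM nonessential amino acids, standard pyruvate and penicillin-streptomycin, and no serum.
5. Troubleshoot by outcome. For lost recall, check viability and positive controls. For background in both media, examine handling and in vivo activation. For background in neither, suspect freezing or the original plate.
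6. When RPMI alone removes background and retains recall, call epitopes from RPMI plates for all groups, so that candidates are judged alike.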